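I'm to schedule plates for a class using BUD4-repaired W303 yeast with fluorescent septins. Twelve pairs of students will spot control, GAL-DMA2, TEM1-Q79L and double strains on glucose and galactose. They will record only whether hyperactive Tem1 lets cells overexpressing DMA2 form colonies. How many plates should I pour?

One engineered stock will supply the whole answer, and whatever a stock lacks or retains can get credited to the experiment. Laboratory E. coli looks like a blank host for attaching foreign sugars to proteins, yet its leftover surface-sugar genes can hinder the process.

BUD4 does influence this rescue. Hyperactive Tem1 restores division, judged by flow cytometry, only with W303's native truncation. But to mislead the class, the allele would have to change what they score, and the suppressed cells proliferate with either version. Their early divisions may well fail, and colonies will still appear.

I'll keep these four strains. One plate of each sugar per pair makes 24 plates and twelve replicates, and the worksheet will ask whether growth is restored.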